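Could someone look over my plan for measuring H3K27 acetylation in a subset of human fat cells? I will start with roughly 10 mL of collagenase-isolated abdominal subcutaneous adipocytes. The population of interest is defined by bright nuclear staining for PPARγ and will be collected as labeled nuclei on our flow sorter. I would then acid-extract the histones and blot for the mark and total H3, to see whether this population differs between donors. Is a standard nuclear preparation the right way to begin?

Histones dissolve in dilute sulfuric acid while most nonbasic proteins precipitate, and this happens whether you start with nuclei or whole cells. For bulk histones from human adipocytes, isolating nuclei is therefore an unnecessary step, and its yields vary. Homogenizing whole cells in 0.33 M acid and removing the oil afterwards gives two to three times the protein of a sucrose/NP-40 nuclear preparation.

Your population, though, is selected by sorting labeled nuclei. Direct extraction would pool the histones of every cell in the tube and leave nothing to sort. You need the nuclei, so proceed as follows.

1. Wash and drain the adipocytes. Homogenize gently in nuclear isolation buffer with protease and deacetylase inhibitors to protect the mark.
2. Spin, remove the floating fat, and collect the nuclei through your usual cushion. Check under a microscope that they are intact and not clumped.
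3. Stain with your PPARγ antibody and a DNA dye, keeping a negative staining control for setting gates.
4. Filter the suspension, gate on single nuclei, and collect the bright population into cold buffer. Use the same gating rule for every donor, record the counts, and rerun a small portion to check purity.
5. Pellet the sorted nuclei, resuspend them in 0.2 M sulfuric acid as in a standard nuclear extraction, and rotate for 2 hours at 4°C.
6. Spin out the insoluble material. Bring the supernatant to 25% trichloroacetic acid, leave it on ice overnight, collect the precipitate, and wash it with ice-cold acetone.
7. Dissolve the pellet, load matched numbers of nuclear equivalents, and express H3K27 acetylation relative to total H3.

A sorted subset will supply much less protein than the full sample, so plan your lanes from the sorter counts. Go ahead with the nuclear preparation as you intended.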